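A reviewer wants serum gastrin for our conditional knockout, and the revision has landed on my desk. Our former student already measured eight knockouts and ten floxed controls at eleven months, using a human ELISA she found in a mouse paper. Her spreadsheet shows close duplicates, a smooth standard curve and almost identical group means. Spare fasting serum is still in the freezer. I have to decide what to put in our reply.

Ordinarily I would quote the ratio and its confidence interval and reply that gastrin is unchanged, but that assumes the kit responds to mouse gastrin. If it mostly reads serum background, I could get the same close duplicates and a narrow interval with a true doubling hidden underneath. For now, her data exclude nothing.

I will ask for fasting sera from about four acid-deficient mice with documented high gastrin, plus their matched controls, and try the kit on those. The plate will also carry spikes and a series diluting high serum to normal concentrations. Passing those two checks will not be enough, because the spike is human and the wrong substance can dilute in a straight line.

My criterion is the ratio of geometric means, high over normal, with a Welch interval from the logged values. Clear separation near the documented size would let me interpret our comparison. Little or none means that our spare serum goes to a mouse-validated radioimmunoassay, and the reviewer gets those numbers instead.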